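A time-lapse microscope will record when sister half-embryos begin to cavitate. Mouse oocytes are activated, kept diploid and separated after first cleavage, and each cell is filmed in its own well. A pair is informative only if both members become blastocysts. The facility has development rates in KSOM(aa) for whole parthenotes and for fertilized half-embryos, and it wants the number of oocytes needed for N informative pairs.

Each oocyte must become a diploid 2-cell embryo (probability a), survive splitting as a pair (s), yield two blastocysts (q) and be filmed successfully (r). Each probability is conditional on the preceding steps, so M oocytes give M × a × s × q × r pairs, and M = N/(a × s × q × r).

Neither existing rate estimates q, because split parthenotes can largely fail in KSOM(aa) that supports both groups. That evidence comes from one laboratory, so measure q in your imaging wells. Compare SAGE 1-Step with another single-step human IVF medium, using about 25 split parthenotes each, and insert the chosen medium's lower confidence bound.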